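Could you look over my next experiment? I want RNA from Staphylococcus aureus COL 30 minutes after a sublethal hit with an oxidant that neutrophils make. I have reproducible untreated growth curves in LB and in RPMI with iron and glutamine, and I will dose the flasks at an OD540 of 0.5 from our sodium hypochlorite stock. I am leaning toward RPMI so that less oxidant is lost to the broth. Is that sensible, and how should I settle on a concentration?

Yes, use RPMI. Reasoning from medium composition goes wrong with hypothiocyanous acid, which stalls COL more readily in LB than in supplemented RPMI. Your stock is hypochlorite, however, so your oxidant is hypochlorous acid. It reacts rapidly with the abundant peptides and amino acids in LB, and your concern about losing it to the broth is sound. An ordinary titration will do.

1. Measure the stock on the day, because hypochlorite decays in storage. Dilute it in 10 mM sodium hydroxide and read it at 292 nm in a 1 cm quartz cuvette. Molarity equals A292 × dilution factor / 350.

2. Grow three independent cultures in your supplemented RPMI to an OD540 of 0.5, then split them. Hold the recipe and density constant, since both the cells and the amino acids in RPMI consume oxidant.

3. Add a broad pilot series, such as 0, 0.1, 0.25, 0.5, 1, and 2 mM, and mix immediately. Give every flask the same added volume so that dilution cannot pass for inhibition.

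4. Read the OD every 30 minutes for about four hours, which gives stalled cultures time to resume growing.

5. Pick a concentration that clearly slows growth beyond your 30-minute harvest but still permits recovery. If the series jumps from no effect to lasting arrest, repeat it with finer steps in that interval.

6. Plate samples just before treatment and at 30 minutes, neutralizing leftover oxidant with sodium thiosulfate. Lower the dose if viable counts fall, since regrowth of survivors can disguise killing.

7. Harvest treated and untreated cultures in parallel, and confirm induction of a known hypochlorite-responsive gene before sequencing.

Repeat the titration if you later change the strain, density, supplements, or oxidant.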